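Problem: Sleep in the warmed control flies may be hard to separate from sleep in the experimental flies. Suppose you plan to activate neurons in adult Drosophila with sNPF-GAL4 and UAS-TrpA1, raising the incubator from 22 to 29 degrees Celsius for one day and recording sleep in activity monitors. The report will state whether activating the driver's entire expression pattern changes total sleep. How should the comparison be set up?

Most people would first add driver-only and effector-only controls and warm them alongside the experimental flies. That is the right fix, because heat alters sleep by itself.

A further check is needed when a result is to be credited to the s-LNv or LNd clock neurons. At least one sNPF-GAL4 line seldom labels those cells despite their reported peptide content, so such a claim needs counts in your own stock and independent evidence. Here the report concerns the entire expression pattern. Its conclusion holds whether or not any clock neuron belongs to that pattern, so counting them would not change the answer.

Match the three genotypes for age, sex and genetic background. Record a baseline at 22 degrees, the warm day, and a recovery day. Calculate each fly's change in sleep from baseline, and test whether the experimental group differs from both controls in the same direction. Run the assay as planned, and report the outcome as the effect of activating sNPF-GAL4-expressing neurons.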